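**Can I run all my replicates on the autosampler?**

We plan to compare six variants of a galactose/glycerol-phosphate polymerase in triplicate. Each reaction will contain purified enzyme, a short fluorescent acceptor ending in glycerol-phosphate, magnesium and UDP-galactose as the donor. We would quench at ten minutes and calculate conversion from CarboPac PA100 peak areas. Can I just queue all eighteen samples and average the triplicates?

**Best answer**

Your averages rely on each peak holding one species, which fails when different molecules travel together. In plasma, for instance, an oligonucleotide drug can run in an albumin-sized peak even without albumin, possibly riding on another protein of similar size.

With this polymerase, products hide when an earlier shift from galactose cancels a later shift from glycerol-phosphate. That takes both additions. You supply just one donor, so the reaction stops after one galactose, and nothing offsets its effect.

Anion exchange is well suited to such single transfers, so queue the samples with your usual no-enzyme and wild-type controls. Expect the product ahead of the acceptor. Divide its area by the sum of both areas, then report the mean and spread for each variant.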